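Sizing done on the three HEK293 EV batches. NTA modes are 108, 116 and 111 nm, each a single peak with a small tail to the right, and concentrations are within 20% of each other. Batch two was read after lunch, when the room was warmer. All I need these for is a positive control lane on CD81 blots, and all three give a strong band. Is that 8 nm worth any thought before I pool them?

No, go ahead and pool them. An 8 nm spread is within normal run-to-run variation for NTA, warm room or not, and the strong CD81 band is what matters for your purpose.

Freeze the pool in single-lane aliquots at −80 °C so the control stays consistent from blot to blot.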